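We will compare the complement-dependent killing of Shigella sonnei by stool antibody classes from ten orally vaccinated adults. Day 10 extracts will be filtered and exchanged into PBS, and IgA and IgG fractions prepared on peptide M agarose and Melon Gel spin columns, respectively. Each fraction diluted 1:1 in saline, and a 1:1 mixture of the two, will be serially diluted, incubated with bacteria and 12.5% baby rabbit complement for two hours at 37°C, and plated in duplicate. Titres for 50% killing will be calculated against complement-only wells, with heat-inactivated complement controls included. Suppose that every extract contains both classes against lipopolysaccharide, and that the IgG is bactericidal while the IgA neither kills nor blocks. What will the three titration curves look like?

Peptide M captures IgA while IgG washes through, whereas Melon Gel retains most other proteins and lets IgG pass. Some IgA could therefore accompany the IgG, but IgA that neither kills nor blocks will not move that curve. Traces of IgG surviving the peptide M washes should be far too dilute to give more than slight killing in the first IgA wells, or to add appreciably to the mixture.

The IgG fraction will thus give a sigmoid curve, with strong killing at low dilutions that fades to the complement-only level as antibody is diluted out. The IgA curve will be essentially flat near zero killing, with no measurable 50% titre. The mixture will overlie the IgG curve and give the same titre within assay error, because mixing 1:1 with IgA halves the IgG concentration exactly as mixing 1:1 with saline does. Heat-inactivated complement controls should show no killing. Absolute titres will vary among the ten donors, but within each donor the matching IgG and mixture curves will indicate that IgG accounts for the killing without interference from IgA.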